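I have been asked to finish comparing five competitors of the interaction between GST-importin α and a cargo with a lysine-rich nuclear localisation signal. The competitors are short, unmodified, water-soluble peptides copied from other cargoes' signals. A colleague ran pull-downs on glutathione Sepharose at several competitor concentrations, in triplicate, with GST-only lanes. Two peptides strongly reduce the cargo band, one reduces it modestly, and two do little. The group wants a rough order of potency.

Can I take these bands at face value? The case that would worry me is a set of divalent, photoswitch-linked molecular tweezers. Those can cling to glutathione Sepharose, so real inhibitors look inactive, and I would then compare them by anisotropy in solution.

These competitors are ordinary soluble peptides, though. They have no tweezer units or aromatic switch, and they compete by occupying the cargo site on importin. I have no particular reason to expect the resin to take them up, so the pull-down is a suitable assay and I will use the data we have.

I will quantify unsaturated exposures, subtract the GST-only background, and divide each cargo signal by the bait signal in its lane. Then I will express each value relative to the no-competitor lane on the same blot and plot it against concentration, showing all three repeats. If the curves bear out the first impression, I will report two strong competitors, one moderate and two weak, without ordering any pair whose difference lies within the scatter.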